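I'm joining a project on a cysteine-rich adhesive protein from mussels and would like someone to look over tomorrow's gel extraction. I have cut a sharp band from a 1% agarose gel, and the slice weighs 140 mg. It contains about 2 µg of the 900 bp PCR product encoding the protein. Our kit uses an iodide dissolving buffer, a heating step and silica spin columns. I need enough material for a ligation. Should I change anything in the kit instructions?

Follow the kit as written. These columns need different handling when the material being recovered is denatured protein. Protein heated in dissolved agarose can bind to silica and then resist elution, possibly through oxidative crosslinking, and in that case about 1% thiol reductant should go in before heating.

Your slice contains a PCR product. The cysteines belong to the protein it encodes, and that protein is not in the tube. You have no reason to add a reductant or to change the wash and eluent.

Add the specified amount of dissolving buffer for 140 mg of gel, and warm at the recommended temperature until no pieces remain. Load the column, spin, and wash with the supplied buffer, making sure that ethanol has been added to the bottle. Spin the empty column to remove residual wash. Apply a small volume of elution buffer or water to the center of the membrane, wait a minute, and collect the DNA. Measure its concentration, check a little on a gel, and set up your ligation.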